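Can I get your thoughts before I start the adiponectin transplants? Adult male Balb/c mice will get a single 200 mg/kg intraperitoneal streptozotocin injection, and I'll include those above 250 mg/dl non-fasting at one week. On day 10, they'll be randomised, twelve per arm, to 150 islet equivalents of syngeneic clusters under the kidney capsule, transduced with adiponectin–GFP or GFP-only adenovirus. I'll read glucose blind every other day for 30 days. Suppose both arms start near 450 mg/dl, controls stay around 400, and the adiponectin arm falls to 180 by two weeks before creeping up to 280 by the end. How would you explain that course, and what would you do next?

Recovery of the recipients' own pancreas deserves consideration, because streptozotocin can spare some beta cells and the 250 mg/dl threshold could admit mildly diabetic animals. However, both arms actually start near 450, and randomised controls remain around 400. Spontaneous recovery would have to occur selectively in one arm and then reverse to produce this course, which is unlikely. The early fall is much better explained by adiponectin improving the survival or function of a marginal graft.

The later rise fits the vector. Adenoviral DNA does not integrate, expression commonly declines over weeks, and viral proteins and GFP can attract T cells even in a syngeneic graft. A small beta-cell mass working at 180 mg/dl could also gradually fail under sustained demand. Either process is large enough to contribute, and glucose readings alone cannot separate them.

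The likeliest reading is a real but partial graft benefit that wanes as adiponectin expression or transduced cells are lost, with some advantage remaining at day 30. The next step is to examine grafts from additional mice near day 14 and at day 30 for adiponectin, GFP, beta-cell mass and T-cell infiltration, alongside circulating C-peptide. Fading expression with preserved beta cells would support moving to a durable vector without GFP, infiltration would implicate immune clearance, and failure despite continued expression would favour a larger graft. Removing the graft-bearing kidney in a subset should return glucose to about 400 or above, confirming graft dependence.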